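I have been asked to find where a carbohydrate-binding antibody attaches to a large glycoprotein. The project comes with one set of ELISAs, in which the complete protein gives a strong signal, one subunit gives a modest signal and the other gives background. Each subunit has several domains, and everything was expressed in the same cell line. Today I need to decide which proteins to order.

I need every domain, including those from the blank subunit. An antibody can miss a subunit yet bind strongly to a domain inside it, even with a shared expression host, so following only the signal could discard the answer.

Whichever domain binds is just a lead, since its sugars may be dispensable in the complete protein. I will remove each of its N-glycosylation sites in turn, complex-type ones included, and titrate the mutants. Then I will repeat the damaging mutations, singly and together, in the intact antigen before assigning the epitope.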